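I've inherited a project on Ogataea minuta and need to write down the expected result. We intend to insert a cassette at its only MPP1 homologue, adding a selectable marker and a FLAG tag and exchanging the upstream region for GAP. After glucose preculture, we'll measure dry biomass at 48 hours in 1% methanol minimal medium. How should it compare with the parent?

Tucked into this tagging job is a change in how a pathway's activator is supplied. Where a cell normally turns an activator up on meeting a substrate, a constitutive promoter can amount to a knockdown, whatever its reputation for strength.

If this MPP1 is methanol-induced like its relatives, our strain could run short of both alcohol oxidase and dihydroxyacetone synthase. I'd then see less biomass, and probably blame the tag.

My prediction is slower growth, possibly none. One GAP-driven activator copy is inadequate in Komagataella phaffii, which grows slowly on methanol, and in Candida boidinii, which fails to grow. Neither establishes what O. minuta will do. To find out, I'll compare one, two and three verified copies with an identically tagged native-promoter control. I'll sample activator and target RNA before the shift and hourly for four hours, then track growth and supernatant formaldehyde for several days. We should adopt the smallest dosage matching control growth and clearance. Since extra copies can rescue growth while leaving the response to methanol concentration abnormal, we'll keep the native promoter if we need that response.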